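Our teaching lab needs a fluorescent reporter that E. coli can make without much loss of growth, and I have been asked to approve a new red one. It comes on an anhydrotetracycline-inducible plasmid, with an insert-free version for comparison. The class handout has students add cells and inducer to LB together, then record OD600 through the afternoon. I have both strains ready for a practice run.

Following the handout could mislead me. Inducer supplied that early can slow the insert-free strain too, making a costly reporter seem harmless by comparison.

I will let three cultures of each strain reach OD600 0.5 before giving half of each 0.2 µg/mL inducer and the remainder solvent. The cost in doublings is log2(solvent OD / induced OD) two hours later. Any cost beyond the insert-free strain's points to the reporter. This timing is not widely validated, so I will check that the control's cost is near zero. Mild burdens may still go unseen.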